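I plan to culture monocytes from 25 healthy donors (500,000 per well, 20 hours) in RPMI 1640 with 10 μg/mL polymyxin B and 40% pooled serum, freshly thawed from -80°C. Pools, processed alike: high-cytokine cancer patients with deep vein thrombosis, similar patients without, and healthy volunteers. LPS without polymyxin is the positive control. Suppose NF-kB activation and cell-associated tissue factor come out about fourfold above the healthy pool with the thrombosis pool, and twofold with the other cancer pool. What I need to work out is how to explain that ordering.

I picture a monocyte being isolated, settling on plastic and meeting 40% foreign serum, rich in platelet products. That may activate it somewhat, but it gets the same handling in the healthy pool. Shared activation raises the baseline and would tend to compress the ratios, so it cannot readily create this ordering.

Could the cell be sensing endotoxin? Polymyxin should neutralise ordinary traces, and heavy, graded contamination of identically processed pools seems unlikely.

Within the first hour, serum mediators such as TNF and IL-1, which keep well at -80°C, can activate NF-kB, and tissue factor follows over several hours. By 20 hours the peak may have passed, but the serum is still present and all wells are sampled alike, so I doubt timing has changed the ranking.

I would explain the ordering as graded monocyte-activating activity: greatest in the thrombosis pool, intermediate in the other cancer pool and lowest in healthy serum. Inflammatory mediators driving tissue factor through NF-kB are the likeliest cause, which cytokine measurement, neutralisation and NF-kB inhibition could test. The finding describes these three pools and leaves open whether the extra activity preceded or followed thrombosis.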